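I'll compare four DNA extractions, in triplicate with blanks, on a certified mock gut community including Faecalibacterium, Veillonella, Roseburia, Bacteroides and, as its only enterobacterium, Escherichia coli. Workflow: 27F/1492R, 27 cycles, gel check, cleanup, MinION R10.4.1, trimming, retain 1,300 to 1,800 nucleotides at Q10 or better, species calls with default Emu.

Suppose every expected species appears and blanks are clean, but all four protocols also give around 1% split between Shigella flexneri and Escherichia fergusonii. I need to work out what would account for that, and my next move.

The identities of the two extras are your best clue. Shigella flexneri falls within E. coli genomically, E. fergusonii is a close relative, and their 16S genes differ by only a handful of bases across about 1,500. E. coli also carries seven rRNA operons that vary among themselves, so some copies can match a neighbour's reference as well as their own. Your Q10 cutoff admits reads with up to about 10% error, and even much better reads carry enough errors to blur these differences. Emu's abundance estimation reduces misassignment but cannot reliably separate nearly identical references. If E. coli makes up, say, 10 to 15% of the mock, misplacing a tenth or less of its reads would give your result.

Real contamination is the alternative, but it fits poorly. It would have to supply just these two relatives of an expected member, at similar levels across four protocols, while sparing the blanks. Their presence in a certified mock is also unlikely. A shared classification step explains the whole pattern.

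The 1% is almost certainly your own E. coli under other names, and says nothing against any extraction. Merge the three calls into one Escherichia/Shigella group, compare that total with the certified E. coli value on a 16S copy basis, and continue your comparison. Don't discard those reads, since that would undercount E. coli. For a quick check, align them to the mock strain's own operons, where they should fit within ordinary read error. You needn't re-extract or resequence, but keep the same grouping for real samples.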